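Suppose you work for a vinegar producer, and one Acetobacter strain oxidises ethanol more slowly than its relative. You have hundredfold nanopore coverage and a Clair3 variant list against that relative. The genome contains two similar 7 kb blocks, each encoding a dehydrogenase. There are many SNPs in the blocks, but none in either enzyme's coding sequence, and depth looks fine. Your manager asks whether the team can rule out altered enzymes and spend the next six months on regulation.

Those six months rest on treating an empty list as a known sequence. Think about how the list was made. With two long, similar blocks, both rich in variants, even an excellent read may fit the wrong block best. A real mutation now appears in only some of the reads stacked there. The caller expects one allele, sees two, and may write nothing. Would depth warn you? It need not, because each block can gain as many reads as it loses.

So look at the allele fractions in both genes, using single-copy regions as your measure of noise. Then rerun the calling in Medaka with the correct basecaller model. Most other callers share the blind spot, and we have only slight evidence that Medaka escapes it.

What settles the matter is unique flanking DNA. Count the reads that reach well into it, and reconstruct each block from them, or use an assembly that spans it. Check that the mixed positions clear, then translate both genes and compare the proteins. Until then, tell your manager that altered enzymes remain possible.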